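An immunologist would naturally assume that two T cell receptors giving equal activation overnight are equally sensitive. However, the activation marker, CD69, climbs towards a ceiling, and the weaker receptor has all night to get there. A gap that is obvious at four hours can close by morning.

Likewise, small fibrin clots injected into the artery supplying a rat's brain lodge in vessels but can be cleared within a day, by an unknown route. Next-day sections suggest that nothing was blocked. Both measurements arrive after a real effect has passed.

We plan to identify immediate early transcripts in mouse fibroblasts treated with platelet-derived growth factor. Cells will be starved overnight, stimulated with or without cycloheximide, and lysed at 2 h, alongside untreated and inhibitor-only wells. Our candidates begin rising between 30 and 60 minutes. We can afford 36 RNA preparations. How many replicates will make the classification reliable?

Before counting replicates, notice that a developing response is being judged at a single endpoint. If groups converge before then, repetition only measures their agreement more precisely.

| Part | T cells | Clots | Fibroblasts |
|---|---|---|---|
| Early effect | Weaker activation | Blocked vessels | Reduced induction |
| What erases it | Plateau | Clearance | Possible RNA catch-up |
| False conclusion | Equal sensitivity | No blockage | No new protein needed |

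In cardiomyocytes given endothelin-1, transcripts inhibited by 20–80% at 1 h can look unaffected at 2 h, probably because cycloheximide stimulates stress kinases and removes feedback repression. In fibroblasts this is a suspicion, which earlier samples should settle.

Late resistance alone cannot identify an immediate early transcript, even with tight replicates and a quiet inhibitor-only control. Spend the 36 preparations on three replicates of four conditions at 0.5, 1 and 2 h. Calculate inhibition wherever induction is significant. Require less than 20% from the first rise onward for an immediate early call, and treat an early loss of 20–80% as probable second phase.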